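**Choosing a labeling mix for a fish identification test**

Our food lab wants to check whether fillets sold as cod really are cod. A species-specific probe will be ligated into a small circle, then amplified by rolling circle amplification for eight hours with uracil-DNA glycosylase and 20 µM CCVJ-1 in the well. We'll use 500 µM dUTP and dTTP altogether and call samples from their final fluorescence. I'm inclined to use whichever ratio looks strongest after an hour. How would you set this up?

**Accepted answer:** Choose the ratio from eight-hour readings, because the first-hour favorite may not finish on top.

When M13mp18 is amplified and labeled this way, high dUTP fractions give more fluorescence for something like 100 minutes, but fractions under 2% give more in long runs. That applies in solution at 37 °C with a 1 mM pool, 50 µM dye and 20 U/mL glycosylase. Your circle and concentrations differ, so you can't assume either the reversal or the 2% figure will transfer. You can find out in one working day.

1. Prepare a single batch of circles using authentic cod DNA, so that every well starts with the same input.

2. Make mixes with 0, 1, 10 and 100% dUTP. For your pool, the dUTP/dTTP concentrations are 0/500, 5/495, 50/450 and 500/0 µM. Leave everything else as it will be in the real test.

3. Compare the dye supply with the possible labeling sites. The upper limit on sites is the pool concentration multiplied by the dUTP fraction. Your 20 µM dye matches that limit at 20/500, or 4%. The two richest mixes could therefore make more sites than the dye can trap, depending on how much nucleotide gets used. Untrapped sites may leave the product prone to breakage.

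4. Incubate at your assay temperature and record fluorescence regularly for the complete eight hours. This is the step you must not shorten.

5. Check that the signal rises distinctly above the 0% wells, which tells you labeling is taking place.

6. List the mixes from brightest to dimmest at 60 minutes, and repeat the list at eight hours.

If the lists agree, stay with your first-hour choice. If they disagree, test the fillets with the mix that tops the eight-hour list, and do any later optimization at full length too.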